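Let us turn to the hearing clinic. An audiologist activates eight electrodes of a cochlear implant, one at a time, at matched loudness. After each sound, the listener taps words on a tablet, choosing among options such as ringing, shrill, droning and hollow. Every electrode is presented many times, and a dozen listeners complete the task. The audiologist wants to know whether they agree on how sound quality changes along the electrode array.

Your first instinct may be to line up everyone's use of "shrill," then "hollow," and correlate. But suppose I change from "droning" to "ringing" at electrode five, and you change from "hollow" to "shrill" at that very spot. We agree about the boundary, and the calculation gives us almost no credit. Would taking away each word's usual rate help? It would not, because my change remains under my words and yours under yours.

So we begin inside one listener's data. Write down the fraction of presentations on which each word was chosen for each electrode. Pick two electrodes, square the difference for every word, total the squares, and take the root. You have a distance. Do that for all twenty-eight electrode pairs, and again for every listener. Only now do we compare people, correlating their lists of distances two at a time and averaging.

Be careful with the conclusion. A high value tells us that the same electrodes sound relatively close or far apart to these listeners. What each of them actually hears may still differ.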